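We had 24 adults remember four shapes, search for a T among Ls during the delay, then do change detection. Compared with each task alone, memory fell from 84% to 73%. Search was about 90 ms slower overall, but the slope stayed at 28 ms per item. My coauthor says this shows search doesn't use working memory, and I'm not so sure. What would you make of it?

I'd share your doubt. The unchanged slope suggests that holding four shapes doesn't make search less efficient, but "working memory" is too broad. Object loads tend to leave search slopes alone, whereas spatial loads tend to steepen them.

You also have an 11-point memory cost to explain. My best bet is general disruption from seeing and responding to the search display, with the extra 90 ms reflecting task coordination or response selection. However, people could also be protecting search by sacrificing shapes. Nesting one task inside the other's delay can push the cost onto memory, which has to survive the whole inner task. That can hide a cost in object tracking, though it's less certain for search.

The quickest check is to split memory accuracy by search set size. If the delay was fixed, a flat cost favours general disruption, while a growing cost suggests that searching itself displaces memory or interrupts maintenance. Check that search errors didn't rise under load, and put a confidence interval on the slope difference to see how large a change you can exclude.

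Next time, I'd compare shape and location loads in the same people, with a fixed delay and articulatory suppression to discourage naming. Add a condition where they see the search display but ignore it, to isolate visual interference. To check whether search is being protected, reward memory more heavily in some blocks and see whether the slope rises.

For now, you could write that "a concurrent shape load slowed responses without detectably reducing search efficiency, although memory accuracy declined."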